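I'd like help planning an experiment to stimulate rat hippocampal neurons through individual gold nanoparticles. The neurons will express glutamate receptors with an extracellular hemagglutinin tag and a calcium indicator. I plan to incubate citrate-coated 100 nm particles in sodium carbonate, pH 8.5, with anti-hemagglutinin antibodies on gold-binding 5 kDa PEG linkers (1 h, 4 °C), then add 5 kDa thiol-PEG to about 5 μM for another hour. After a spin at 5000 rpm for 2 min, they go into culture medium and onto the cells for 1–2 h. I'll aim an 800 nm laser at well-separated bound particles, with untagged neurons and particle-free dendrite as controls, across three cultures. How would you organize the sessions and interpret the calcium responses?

Following the gold from tube to dendrite, the first place it could change is by clumping. That matters because single 100 nm spheres resonate near 570 nm, whereas coupled particles can respond far more strongly at 800 nm. However, a typical stock of roughly 10 pM gives you about 500,000 thiol-PEG molecules per particle, around ten times what the surface holds. Provided the carbonate is dilute, the particles are protected before they meet the spin or the salty medium. Your spin is brief, and choosing well-separated particles further limits the problem. Aggregates are unlikely to dominate, and you can skip unusually bright or red-shifted spots.

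The spin should leave most free antibody in the supernatant, so remove that thoroughly. On the cells, particles can wash away, stick nonspecifically or be internalized, and untagged neurons will show how much binding depends on the tag. At the last step, light becomes calcium through local heating or membrane permeabilization, which need not involve the tagged receptor. Excess power could therefore turn stimulation into injury, so recovery and repeatability should set your limit.

I would go ahead as planned. For each culture, prepare fresh particles, check that the pellet redisperses without a new long-wavelength shoulder, and run tagged and untagged coverslips on the same day, rinsing before imaging. Use the first session to find the lowest reliable power, then fix power and exposure. At each site, record a baseline, stimulate several times with recovery between trials, and give nearby bare dendrite the same dose. Report response probability, ΔF/F, spread and decay by cell and culture. Repeatable transients that start at the particle, return to baseline and are absent on bare dendrite indicate local stimulation through individual particles. Count sustained rises or blebbing as damage, and use blockers if you want to claim receptor involvement.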